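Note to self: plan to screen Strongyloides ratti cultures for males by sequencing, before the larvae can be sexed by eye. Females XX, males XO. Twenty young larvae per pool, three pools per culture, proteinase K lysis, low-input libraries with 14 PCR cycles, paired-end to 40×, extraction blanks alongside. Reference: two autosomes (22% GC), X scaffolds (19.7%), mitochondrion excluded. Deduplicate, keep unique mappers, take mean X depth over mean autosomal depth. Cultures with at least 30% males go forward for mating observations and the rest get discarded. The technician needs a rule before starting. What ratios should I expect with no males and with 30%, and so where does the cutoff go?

Each female contributes two X copies and each male one, against two of each autosome. With equal DNA per larva, the ratio is one minus half the male fraction, giving 1.00 with no males and 0.85 with 30%. The whole signal is therefore a 15% drop, and I need to see what else is that large.

Read counting is not, since 40× over megabases makes its error tiny. Excluding mitochondria and keeping unique mappers removes the obvious high-copy distortions, and blanks cover reagent contamination. Larval sampling matters more: sixty larvae at 30% males give a standard error of six percentage points, or 0.03 in the ratio. Unequal DNA yields will widen that somewhat.

Then there is base composition. The gap between 22% and 19.7% GC looks small, but both lie at the AT-rich extreme, where recovery in amplified libraries can fall steeply, though results differ between labs on whether this lowers X depth. If X fragments amplify just 1% less per cycle, fourteen cycles leave them at about 0.87 of their proper depth. An all-female pool would then look almost like one with 30% males. I don't know the actual penalty, but it could plausibly match the entire signal. All three pools would share it, blanks would not reveal it, and deduplication cannot restore fragments that were never sequenced. A cutoff taken from copy number alone risks passing cultures with hardly any males.

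The baseline therefore has to be measured. Infective third-stage larvae of this species are all female, so they provide a convenient standard. I would put three pools of twenty through the same lysis and library preparation alongside the first cultures, discarding nothing until those are read.

If the female ratios agree within about 0.02, the technician should divide each culture's mean ratio by their mean. On that corrected scale, expect 1.00 with no males and 0.85 with 30%, and keep cultures at or below 0.90, since cutting at 0.85 would discard half of those sitting exactly at the target. If the female pools scatter much more widely, this preparation cannot support the cutoff, and I would rear subsamples and sex them by eye.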